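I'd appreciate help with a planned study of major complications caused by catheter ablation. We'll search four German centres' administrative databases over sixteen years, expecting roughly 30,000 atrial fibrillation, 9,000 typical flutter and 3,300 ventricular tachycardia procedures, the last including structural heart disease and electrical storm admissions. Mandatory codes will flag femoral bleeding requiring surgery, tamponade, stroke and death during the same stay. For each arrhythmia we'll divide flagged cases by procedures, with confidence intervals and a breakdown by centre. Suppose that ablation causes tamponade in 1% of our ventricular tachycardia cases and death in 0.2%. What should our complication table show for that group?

Among 3,300 ventricular tachycardia procedures, the assumed rates give about 33 tamponades and six or seven deaths caused by ablation. The database, however, records events during the admission regardless of cause.

For tamponade, this distinction is small. It rarely arises spontaneously in these patients and usually prompts a coded intervention, so the count should approximate the procedural complication rate.

Death behaves differently. Patients with structural heart disease or electrical storm can die from refractory arrhythmia, pump failure or sepsis despite an uncomplicated ablation. Background mortality of only 0.2% would double the apparent rate, and roughly 1 to 3% is plausible for this mixture of admissions. That would add about 30 to 100 deaths, overwhelming the seven of interest. Confidence intervals would not correct this, and centres accepting more emergencies would appear less safe.

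The table should therefore show tamponade near 1% (95% interval roughly 0.7 to 1.4%), but mortality probably around 1 to 3%, well above 0.2%, with the exact figure depending on case mix. That row should be labelled all-cause in-hospital mortality and kept out of any total described as caused by ablation. Estimating procedure-related mortality requires chart review of each death, with adjudication of timing, mechanism and preprocedural condition. Elective and emergency admissions should also be reported separately.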